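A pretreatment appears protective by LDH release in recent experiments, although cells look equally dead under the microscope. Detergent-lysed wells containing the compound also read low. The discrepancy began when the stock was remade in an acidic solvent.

The apparent protection is most likely assay interference from the acidic solvent. Detergent-lysed wells should give a maximal signal regardless of protection, and low pH can both inactivate LDH and slow the detection reaction.

The quickest check is to split one lysate of untreated cells and add medium, solvent alone, new stock or any remaining old stock at the usual final concentrations. Incubate as in the experiment, then measure pH and LDH.

- If both the solvent and new stock lower the signal, the solvent is responsible. Return to the original solvent, make a more concentrated stock so less is added, or bring the dosing medium to pH 7.4 and check for precipitation.
- If only the new stock lowers it and pH is normal, the compound may be inhibiting the assay now that it dissolves better. Wash it out before the challenge, if the design allows, or change readout.
- If nothing lowers it, pretreated wells probably contain fewer cells. Count them before the challenge and reduce the dose or solvent if they are being lost.

Neutralizing samples afterward may not restore activity, so repeat the affected experiments with a matched vehicle and a maximum lysis control for each treatment. Propidium iodide with Hoechst counting provides an enzyme-independent fallback, although the pH still needs correcting because acidity can itself alter cell death.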